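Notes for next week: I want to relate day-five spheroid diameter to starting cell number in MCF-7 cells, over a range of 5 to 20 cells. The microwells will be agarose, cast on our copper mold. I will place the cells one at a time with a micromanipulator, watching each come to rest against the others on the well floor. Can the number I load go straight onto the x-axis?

I will see every cell arrive at the bottom, and that settles it. The number seeded can overstate the start when a suspension is left to settle in copper-cast agarose, where roughly a tenth to a half of the cells can lodge on the walls. In that case I would search from rim to floor and subtract the stragglers. Here each cell is accounted for in the cluster, so whatever makes walls catch cells, there is nothing to subtract. I will keep these wells and plot diameter against the number loaded.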